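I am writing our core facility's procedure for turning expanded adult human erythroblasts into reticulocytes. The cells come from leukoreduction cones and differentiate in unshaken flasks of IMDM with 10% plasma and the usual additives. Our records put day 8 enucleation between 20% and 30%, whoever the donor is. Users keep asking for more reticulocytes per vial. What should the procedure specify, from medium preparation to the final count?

Specify human plasma-like medium (HPLM) as the base, because that choice is likely to matter most. IMDM supplies nutrients and salts at concentrations unlike those in circulation, and it can limit maturation despite the plasma. Your steady rate may simply reflect this shared limit. In HPLM, expect roughly half or more of the cells to be enucleated at day 8, along with a larger total.

1. Prepare HPLM with 500 µg/mL holo-transferrin, 3 U/mL erythropoietin and 2% human serum. Less serum costs enucleation even if growth looks normal.
2. Leave out insulin and heparin. Anyone substituting 10% plasma needs 4 U/mL heparin to stop clotting.
3. For serum-free work, use either 10 µg/mL low-density lipoprotein or 2.5 µM cholesterol solubilized with 0.1 mg/mL methyl-β-cyclodextrin. Yields may dip slightly. With no cholesterol source, viable numbers drop within three days.
4. Renew the medium on days 3 and 6. Erythropoietin is dispensable after day 3, but transferrin and serum must remain through day 6.
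5. Collect around day 8. Counts level off over days 6–8 while the enucleated percentage continues to climb.
6. Count viable cells, excluding expelled nuclei below about 7 µm. Take CD235a-positive, DRAQ5-negative cells as enucleated and verify them on cytospins.
7. Record yield as viable count × enucleated fraction ÷ number seeded, and use it to settle conditions and harvest time.

Validate the change before issuing the procedure, since support for it comes from a single laboratory. Grow cells from three or more donors in both bases with the same additives, density and feeding schedule.

Tell users that the responsible HPLM ingredients are unknown, and that the reticulocytes' deformability, oxygen binding and survival in vivo have not been tested. Longer IMDM protocols can also reach high enucleation, so quote your historical range with its medium and day.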